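Give unlike competitors one set of conditions, and you reward the one those conditions fit. Take the enzymes that digest pectin in plant cell walls. Their preferred pH ranges from about four to nine. Inject them into leaves in a single neutral buffer, and an excellent acid-loving enzyme hardly leaves a mark. Repetition will only confirm the misleading ranking.

Now let's turn to drugs.

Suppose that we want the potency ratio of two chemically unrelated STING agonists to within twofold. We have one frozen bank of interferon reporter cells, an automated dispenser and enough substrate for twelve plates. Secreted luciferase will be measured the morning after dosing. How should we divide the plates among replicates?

Before counting replicates, look at "the morning after". Our agonists are the enzymes, and that interval is our pH. A slow agonist's EC50 can fall a hundredfold while a fast one's barely moves, so the ratio can depend on the clock far more than on pipetting. Twelve late plates would favour the slower compound very precisely. And unlike pH, time gives us no optimum to settle on.

So spend nine plates on three independent experiments, each with full curves for both compounds at 8, 16 and 24 hours. Set aside cells to compare early STING phosphorylation at each compound's EC80. Test the log ratios for a change with time, and pool across times only if they agree.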